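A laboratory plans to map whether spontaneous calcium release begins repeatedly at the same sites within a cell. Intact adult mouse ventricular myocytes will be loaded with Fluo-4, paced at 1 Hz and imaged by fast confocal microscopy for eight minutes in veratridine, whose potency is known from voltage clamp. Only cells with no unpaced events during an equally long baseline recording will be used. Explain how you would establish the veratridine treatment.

Model answer: The obvious concern is that isolation damage produces spontaneous release on its own, but the event-free baseline screens out such cells.

A less obvious difficulty is that potency was measured with the system's state held constant, whereas this experiment depends on that state drifting. If a small imbalance is renewed on every cycle and only partly corrected, its total can become large. The dose needed to tip the whole system may then bear little relation to the dose that affects half of its molecules.

Here the imbalance is sodium entry through persistently open channels, and the cycle is the paced beat. With no clamp to limit depolarization and no pipette to exchange the cytoplasm, sodium probably rises and causes calcium loading through sodium/calcium exchange. A micromolar dose would drive the cell into hypercontracture, destroying both the series of separate events and the geometry needed to map them. Recurring sites could be missed altogether.

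Treatment should therefore be titrated from nanomolar levels. It is known from observation, on limited evidence, that about 20 nmol/L can induce unpaced transients in such cells within minutes, and that higher doses overload them irreversibly. Channel measurements can overestimate the dose a hundredfold or more. I would superfuse 20 nmol/L for longer than two minutes, log the stimuli, and count unpaced peaks during an unbroken 50-second window. I would raise the concentration gradually if none appeared, reduce it if resting length kept falling, and adopt one that gives repeated events in cells that stay rod-shaped for all eight minutes.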